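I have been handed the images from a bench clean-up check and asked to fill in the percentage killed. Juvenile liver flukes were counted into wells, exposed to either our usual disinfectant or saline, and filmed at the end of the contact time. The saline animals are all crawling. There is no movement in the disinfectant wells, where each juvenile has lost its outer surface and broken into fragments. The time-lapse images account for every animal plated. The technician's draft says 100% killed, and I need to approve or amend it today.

What is my evidence of death? If I had intact, motionless flukes, I would need live/dead staining, since paralysed juveniles can survive for days even at very high drug doses. These animals have fallen apart, however, and paralysis cannot explain that. Their destruction establishes death independently of movement, while the active saline controls show that handling was not responsible.

I can use the ordinary calculation, 100 × dead / plated, without adding a stain. I will approve 100% killed at this concentration and contact time, attach the counts, and give disintegration as the criterion.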